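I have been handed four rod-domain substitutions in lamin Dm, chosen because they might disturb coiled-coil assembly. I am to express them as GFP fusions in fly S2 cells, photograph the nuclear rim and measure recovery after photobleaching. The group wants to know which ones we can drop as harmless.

Dropping a mutant takes more than a good rim. With one Dm phosphomimetic next to the localization signal, an intact CaaX farnesylation motif conceals much of a nuclear accumulation defect in human cells. That intact mutant is also said to have ordinary mobility in fly cells. Nobody has established such masking for rod mutations or in fly cells, so I need to test for it.

That means ten constructs, all in S2 cells: wild type and four mutants, each with CaaX working and disabled. Losing CaaX weakens rim targeting anyway, so each mutant gets its matching wild type as reference, at similar brightness.

I'll score rim signal and distribution in about 200 cells per construct at 24 and 48 h. At least 75% of signal in the nucleus or cytoplasm earns that label, and the rest are mixed. I'll bleach rim, nucleoplasm and cytoplasm separately, comparing like with like.

A gap that emerges or widens greatly without CaaX means reporting masking and keeping both versions. Otherwise I'll use the intact one. I'll drop only mutants that match wild type in both backgrounds.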